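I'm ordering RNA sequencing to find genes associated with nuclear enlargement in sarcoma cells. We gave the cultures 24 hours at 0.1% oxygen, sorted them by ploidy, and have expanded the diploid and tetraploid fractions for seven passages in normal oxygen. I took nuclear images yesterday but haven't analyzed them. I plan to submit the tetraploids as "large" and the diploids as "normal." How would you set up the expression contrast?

Contrast each exposed fraction with never-hypoxic diploids at the same passage. Diploids sorted after severe hypoxia can gradually develop nuclei resembling those of their tetraploid siblings, so your proposed contrast might compare large with large and miss the genes you want.

Before submitting RNA, recheck every fraction's DNA content and divide its median nuclear area by the unexposed diploid median. Assign size labels from those measurements, since evidence for this drift is limited to one line. If you need exposed cells that remain diploid, harvest an early passage and verify its ploidy.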